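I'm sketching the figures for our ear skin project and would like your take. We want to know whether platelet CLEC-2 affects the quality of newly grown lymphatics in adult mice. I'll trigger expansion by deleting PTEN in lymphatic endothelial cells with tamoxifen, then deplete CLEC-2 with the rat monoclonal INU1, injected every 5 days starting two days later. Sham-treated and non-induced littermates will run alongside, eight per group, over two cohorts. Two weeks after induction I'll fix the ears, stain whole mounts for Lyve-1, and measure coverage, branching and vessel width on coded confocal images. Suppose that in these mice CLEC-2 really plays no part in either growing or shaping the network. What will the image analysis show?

Deleting PTEN raises PI3K signalling inside lymphatic endothelium, so the cells drive their own expansion. INU1 clears platelets for a few days, after which replacements circulate without CLEC-2. Could repeat doses keep counts low enough to affect the network? That seems unlikely, since receptor-deficient platelets offer little for the antibody to bind. A temporary dip would also have to alter PTEN-driven growth independently of CLEC-2, which is the main route by which platelets act on lymphatics.

So I'd expect both induced groups to show greater Lyve-1 coverage, more branching and probably wider vessels than non-induced littermates. INU1-treated and sham-treated ears should overlap on all three measures, apart from ordinary variation between mice.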